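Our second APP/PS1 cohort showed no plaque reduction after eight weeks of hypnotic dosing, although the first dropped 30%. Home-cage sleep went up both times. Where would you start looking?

I'd start by comparing the cohorts' age at first dose, sex balance and vehicle plaque burden. Deposition rises steeply with age and is often heavier in females, and sleep may slow early seeding without shifting established plaques.

Next, restain sections from both cohorts together and quantify them blind, adding insoluble amyloid beta ELISA if you have frozen tissue. Then compare drug lot, dosing time and whether the sleep gain lasted all eight weeks. Home-cage systems can't reliably distinguish deep sleep from sedation, so any differences there justify a small EEG study.

Also compare the two confidence intervals. With around ten mice per group, a modest true effect could give 30% once and nothing next time. If nothing else differs, power a third cohort on the pooled estimate.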